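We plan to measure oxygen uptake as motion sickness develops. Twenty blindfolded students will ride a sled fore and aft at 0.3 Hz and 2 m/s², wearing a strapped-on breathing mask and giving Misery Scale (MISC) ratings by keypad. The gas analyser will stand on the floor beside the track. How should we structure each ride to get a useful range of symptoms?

Shaking the analyser would be the usual concern, but yours stays off the sled. Think instead about how you will end a worsening response before it becomes dangerous. A ranked scale invites you to stop a few grades short, yet grades say nothing about time, and several can pass almost at once. Here the natural choice would be mild nausea, MISC 6, with vomiting apparently far off at 10. That could leave someone vomiting into a fastened mask.

Mild nausea gives no dependable margin under this motion. On limited evidence, expect roughly a quarter of people who ride repeatedly to retch or vomit at some point within 30 seconds of reaching it. Nobody knows why.

Since vomit could be inhaled, end the ride at the first rating of 4 or higher, and have riders key in every change immediately. That threshold is an untested precaution, so fit a quick release, take the mask off as the ride ends, and keep watching afterwards.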